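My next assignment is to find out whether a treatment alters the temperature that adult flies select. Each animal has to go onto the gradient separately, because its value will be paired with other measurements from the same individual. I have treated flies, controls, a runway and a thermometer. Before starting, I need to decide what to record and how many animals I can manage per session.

I could borrow the usual 20–30 minutes, but that convention belongs to groups. One fly needs only about three minutes to settle, after which I can note the temperature beneath it and move on, without tracking. Waiting longer would barely change the value while pushing later animals into hours when flies prefer more warmth. My capacity is window length divided by trial plus handling time: 120/(3 + 2) gives 24 flies, with treatments interleaved. As few data support the timing, I will check it against 10- and 20-minute readings first.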